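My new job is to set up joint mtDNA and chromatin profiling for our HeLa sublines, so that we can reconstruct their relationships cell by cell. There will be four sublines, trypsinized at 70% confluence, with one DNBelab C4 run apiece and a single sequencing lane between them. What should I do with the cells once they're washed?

They need fixing whole to keep their mtDNA, so anything the fixative does to the template comes along into the droplets. A modification that one amplification system tolerates may hold back another. I can't assume that a standard recipe is portable.

The standard here is formaldehyde, from 10x. On C4 I'd get only about one mitochondrial fragment in seven, maybe because the polymerase struggles with crosslinks. On a shared lane, I could miss variants that separate the branches.

Methanol is the better fit for C4, at nearly two in three, with stronger transcription start site enrichment as well. I'll use 1 mL, absolute and precooled, for 10 minutes on ice. After a cold PBS wash come 10 minutes on ice in 0.1% NP-40 buffer and three washes. The evidence is thin, so I'll confirm the yield on one subline before preparing the rest.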